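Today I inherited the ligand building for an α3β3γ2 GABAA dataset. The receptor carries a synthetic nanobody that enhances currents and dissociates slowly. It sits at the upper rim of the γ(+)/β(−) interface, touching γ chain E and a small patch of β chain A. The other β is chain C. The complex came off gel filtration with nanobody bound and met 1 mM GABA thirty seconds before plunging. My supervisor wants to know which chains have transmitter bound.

A map like this records whatever the receptors reached between mixing and freezing. Ours spent the whole column run with a protein that favors the agonist-bound conformation, then had thirty seconds to take up GABA. Any lid already held shut could have kept it out, even at 1 mM.

That makes the small patch on chain A my main clue. Although it is far from the pocket, it could tilt chain A and close its loop C. I expect GABA at chain C and a closed, vacant site at chain A. Support for such exclusion is limited, and I am extrapolating to this interface.

I'll refine in C1 with no ligands modeled, set the threshold on chain C's GABA density, and judge chain A without changing it, provided the neighboring side chains are similarly resolved. Tilt and closure get their own measurements against agonist and antagonist structures.

Then I'll repeat the preparation with GABA ahead of the nanobody. Density returning at chain A would back my explanation. Persistent absence would send me to competition, negative cooperativity or map quality.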